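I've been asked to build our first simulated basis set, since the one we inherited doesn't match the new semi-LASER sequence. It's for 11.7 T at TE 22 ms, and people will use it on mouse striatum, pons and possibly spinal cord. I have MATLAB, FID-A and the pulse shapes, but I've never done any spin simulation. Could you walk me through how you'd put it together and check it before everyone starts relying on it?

Start from FID-A's shaped semi-LASER example, entering your pulses, actual timings, exact field and bandwidth. Get creatine and lactate working first, then use at least a 32 by 32 spatial grid extending beyond the voxel, refining until the multiplets stop changing.

Simulate the usual 18 to 20 brain metabolites with consistent scaling, phase and referencing, at about 1 Hz linewidth. Include glycine, which is abundant in pons and cord and otherwise inflates myo-inositol. In lumbar grey matter it may dominate their shared 3.56 ppm peak. Add a measured, metabolite-nulled macromolecule spectrum.

To validate, scan a phantom of creatine, NAA, glutamate, myo-inositol and glycine at pH 7.2 and 37 °C, aiming for ratios within 10% after relaxation correction. Mismatched multiplets usually mean wrong timings. Then check residuals from each region, fitting out to 4.2 ppm so inositol's 4.06 ppm resonance helps separate it from glycine. Release the basis with its script and a version number.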